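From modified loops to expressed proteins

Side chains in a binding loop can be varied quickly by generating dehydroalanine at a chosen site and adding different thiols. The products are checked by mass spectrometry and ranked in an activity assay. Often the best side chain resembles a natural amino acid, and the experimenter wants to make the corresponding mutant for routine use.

The winning residue has passed through a planar alpha carbon, so it is a D/L mixture, whereas its encoded counterpart will be purely L. Its advantage might depend on that difference or on a subtly rearranged loop. The evidence is limited, but plan for the mutant to lose the gain. Titrate parent, adduct, mutant and identically treated mutant side by side, using the last to detect effects of treatment alone. Keep producing the protein chemically unless the mutant reproduces both the adduct's dose response and its mechanism.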